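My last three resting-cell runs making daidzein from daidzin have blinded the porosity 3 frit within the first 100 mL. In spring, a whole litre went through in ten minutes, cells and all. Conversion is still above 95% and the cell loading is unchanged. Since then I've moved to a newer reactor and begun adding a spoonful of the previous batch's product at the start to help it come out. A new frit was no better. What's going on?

The spoonful of old product is my main suspect, so leave it out and let the daidzein supersaturate and come out by itself. Dried, crushed cake contains an enormous number of tiny crystals, and the new daidzein is probably shared among them all, so none grows large. In spring, a few crystals probably formed on their own and grew into an open cake that let cells through. Fines lodge in the 16 to 40 µm pores of your frit and trap the cells, and seeding each batch from the last carries the problem forward.

There are two other possibilities:

- The new reactor may be breaking crystals or triggering extra nucleation. Compare impeller tip speeds rather than rpm, and stir just fast enough to keep the solids suspended.
- The cells may be lysing and releasing DNA, especially if their storage or handling has changed. The broth would be stringy, and a few minutes with DNase and magnesium would speed filtration. Fresh cells are the fix. Filter on the day of harvest too, as a few days' wait can slow filtration even in the cold.

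Put a drop of broth under the microscope first, beside some spring product if you have any. Then split your next reaction mix, running most of it unseeded in the new reactor and two 100 mL portions in gently shaken flasks, one with a proportional dose of seed. Time equal volumes through a clean frit. If only the seeded flask is slow, you have your answer. If the unseeded flask is fast but the reactor is slow, look at the stirring. If all three are slow, look at the cells and any new lot of daidzin.

Clean the reactor thoroughly beforehand, as leftover crust also acts as seed. If the product really needs help coming out, try a few milligrams per litre of coarse crystals, and add the daidzin more gradually. Even that dose may not help, so check filtration time and recovery against an unseeded run.

To rescue a stuck batch, centrifuge everything, extract the pellet with warm ethanol, clarify, concentrate, and add water slowly to crystallize. Soaking the blinded frits in a little DMSO should dissolve the trapped daidzein, and detergent will deal with the cells.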